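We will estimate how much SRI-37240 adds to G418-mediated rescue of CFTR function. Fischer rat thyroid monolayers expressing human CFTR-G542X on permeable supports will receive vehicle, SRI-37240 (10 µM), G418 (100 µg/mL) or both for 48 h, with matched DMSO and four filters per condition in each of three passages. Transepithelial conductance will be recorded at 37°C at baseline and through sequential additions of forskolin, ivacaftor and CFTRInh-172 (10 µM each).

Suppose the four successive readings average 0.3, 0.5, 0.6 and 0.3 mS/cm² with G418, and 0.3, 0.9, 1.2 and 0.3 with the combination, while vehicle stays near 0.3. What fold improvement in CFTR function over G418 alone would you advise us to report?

The telling detail is that both treated groups start at 0.3 mS/cm² and return to 0.3 after CFTRInh-172. Conductance sums every ion pathway across a monolayer, so a 48-hour treatment could in principle raise it by loosening junctions or increasing native channel activity. A leak, however, should raise the baseline and persist after the inhibitor, and neither occurs. A native channel would have to respond to forskolin, increase with ivacaftor and be fully blocked by CFTRInh-172. That pattern, with a flat vehicle trace in cells that have essentially no native CFTR activity, supports assigning the added conductance to rescued CFTR.

The comparison should use the CFTR-dependent portion of each reading. With forskolin and ivacaftor, the inhibitor-sensitive conductance is 0.6 − 0.3 = 0.3 mS/cm² for G418 and 1.2 − 0.3 = 0.9 mS/cm² for the combination, a ratio of three. The forskolin responses alone, 0.2 and 0.6 mS/cm², give the same ratio. Dividing the raw peaks would give two, which understates the effect by including background conductance.

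I would report that adding SRI-37240 raises CFTR function to about threefold that with G418 alone, an absolute gain of 0.6 mS/cm² with forskolin and ivacaftor present. Average the four filters within each passage, and calculate the uncertainty across the three passages.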